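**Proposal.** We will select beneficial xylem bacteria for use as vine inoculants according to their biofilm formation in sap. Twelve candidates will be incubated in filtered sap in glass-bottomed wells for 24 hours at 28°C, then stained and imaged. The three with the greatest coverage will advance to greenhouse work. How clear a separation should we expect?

**Review.** This screen selects for attachment to one material in order to predict performance on another. Such a substitution can suppress the very trait being sought, however faithful the surrounding liquid. Candidates suited to vessel walls may therefore bunch near the bottom on glass, and useful inoculants could be discarded.

Bare glass can support little biofilm in sap even from a strain that is prolific in rich medium, probably because the cellulose-rich wall is lacking. A carboxymethyl cellulose–dopamine layer can improve coverage about sixfold, although its effect across strains is unknown.

Please screen all twelve on both bare and coated glass. Coat overnight at 37°C with 20 mg/mL conjugate containing 20 µL of 1 M NaOH per mL, and rinse three times. Include growth measurements and matched cell-free blanks, and reject no candidate on its bare-glass score alone.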